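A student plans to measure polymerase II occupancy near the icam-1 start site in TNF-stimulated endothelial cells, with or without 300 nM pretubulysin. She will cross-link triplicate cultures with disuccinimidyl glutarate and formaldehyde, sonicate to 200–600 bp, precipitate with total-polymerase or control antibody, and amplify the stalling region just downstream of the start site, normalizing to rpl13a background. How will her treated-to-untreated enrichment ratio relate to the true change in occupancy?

Let's write down what she measures. In each culture we divide the icam-1 signal by the rpl13a signal, and then we divide treated by untreated. What remains is the fold change at icam-1 divided by the fold change at rpl13a. Chromatin amount and precipitation recovery are shared by both loci within a tube, so they cancel. Primer efficiencies are shared between conditions, so they largely cancel too.

Would the reference itself stay put? Since rpl13a is transcribed, it can carry real polymerase, and a drug-induced change there would not cancel. To hide a halving at icam-1, however, its signal would also have to halve. Both groups receive TNF, and pretubulysin targets tubulin, with no direct action on polymerase. The most plausible route to a large general loss is mitotic arrest, which clears polymerase from chromatin, but that needs many cells to enter mitosis during treatment. In the usual confluent endothelial cultures, few do. We can confirm stability by comparing rpl13a recovery between groups, ideally as a percentage of input.

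What about primer placement? Polymerase accumulates just downstream of the start site, so a promoter amplicon could give a different absolute enrichment. But she uses the same amplicon in both groups, and fragments of 200 to 600 bp blur the promoter and pause site together. Placement would mislead us only if we read the result as recruitment or transcription rate, since occupancy also depends on how quickly polymerase leaves. Her question is local occupancy, and a total-polymerase antibody at this site suits it.

We should therefore expect her ratio to track the true change in occupancy near the start site, in direction and approximately in size. A halving should read near 0.5, pulled slightly toward one by nonspecific background, which her control antibody lets her assess.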